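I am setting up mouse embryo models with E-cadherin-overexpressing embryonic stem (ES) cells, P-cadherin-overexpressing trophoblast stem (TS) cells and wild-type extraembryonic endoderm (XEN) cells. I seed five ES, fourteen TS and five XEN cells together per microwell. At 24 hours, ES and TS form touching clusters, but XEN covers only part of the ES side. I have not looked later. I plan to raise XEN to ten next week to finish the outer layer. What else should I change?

Stay at five for now, because you are describing a normal intermediate. XEN normally adheres to ES more strongly than TS does, and TS gets its foothold because five XEN cells cannot cover the cluster. XEN spreads over both afterwards. Ten could enclose ES first and lock TS out, with little rearrangement after the first day.

1. Follow your present cultures to day 3 before judging the coat.
2. Compare XEN–ES and ES–TS doublet contact angles after one hour, since your modified lines may rank differently. A larger angle suggests a stronger bond.
3. Run four, five, seven and ten XEN cells alongside each other, leaving ES and TS constant.
4. Stain for the three lineages on days 1 and 3. Avoid doses that commonly enclose ES early, and keep one that gives touching compartments within a shared monolayer.

Leave XEN unmodified, as extra cadherin there can cause missorting. Even with your lines, expect fewer than half to form correctly. The cutoff is poorly defined and experience elsewhere is mixed, so use step 3 to check it yourself.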